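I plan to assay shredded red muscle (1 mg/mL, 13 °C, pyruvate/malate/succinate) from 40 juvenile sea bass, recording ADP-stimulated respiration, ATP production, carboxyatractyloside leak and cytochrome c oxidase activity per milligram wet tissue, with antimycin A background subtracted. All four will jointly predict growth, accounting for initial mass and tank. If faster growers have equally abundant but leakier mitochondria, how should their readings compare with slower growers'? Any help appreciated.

A rate per milligram of tissue is the product of mitochondrial abundance and activity per mitochondrion, so this normalisation could make a fish with more mitochondria look leakier. For that to mislead, abundance would have to vary with growth and go unaccounted for. Here it is equal by supposition, and cytochrome c oxidase enters the joint model as its proxy. The leak coefficient therefore compares fish of similar oxidative capacity. The proxy is imperfect, but there is no particular reason to expect an error large enough to reverse the pattern.

Another concern is that leak measured with carboxyatractyloside might overstate the cost during ATP synthesis. Blocking the adenine nucleotide translocase leaves the protonmotive force high, which maximises the drive for leak. With ADP present, that force falls and leak takes a much smaller share of respiration. This limits the size of the ATP penalty without changing its direction. Antimycin A subtraction removes non-mitochondrial oxygen consumption from the comparison.

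Faster growers should therefore show higher carboxyatractyloside leak respiration and similar cytochrome c oxidase activity per milligram. Their ADP-stimulated respiration should be similar or slightly higher, and their ATP production similar or slightly lower. The ratio of ADP-stimulated to leak respiration should be lower, with a smaller, possibly undetectable, fall in ATP made per oxygen consumed. In the joint model, the expected signature is a positive association between leak and growth with the other readings held constant, and the per-milligram measurements are suitable for finding it.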